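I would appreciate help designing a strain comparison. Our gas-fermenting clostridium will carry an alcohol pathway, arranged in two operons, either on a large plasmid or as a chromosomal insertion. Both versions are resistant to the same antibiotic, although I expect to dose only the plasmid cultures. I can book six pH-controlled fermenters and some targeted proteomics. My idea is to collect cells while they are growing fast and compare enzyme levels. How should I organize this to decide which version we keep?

Plan on two harvests, dose both strains, and make the choice on final titer. Strains like these can have similar enzyme totals early and differ nearly threefold by stationary phase, with the plasmid strain falling despite selection and the integrated strain rising. This is known for the Hex#15 butanol and hexanol pathway at one integration site in *Clostridium ljungdahlii* on CO2/H2, so check for it in your system before trusting an early sample.

1. Follow optical density, pH and products in a pilot to find when each strain plateaus.
2. Run three fermenters per strain side by side, with identical gas supply, pH regime and antibiotic exposure. Your dosing plan could distort the answer considerably. For Hex#15, expect an integrated strain's titer advantage to exceed tenfold when it alone is spared the drug, but to be roughly five- to eightfold when exposure is equal.
3. Withdraw 15–50 mL in early exponential phase, using the larger volumes for thin cultures. Repeat as each strain enters stationary phase, even if that means different days.
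4. Chill the samples and spin at 4,000 × g for 10 minutes at 4 °C. Freeze pellets at −80 °C and save supernatants for product analysis.
5. Measure each enzyme against peptide standards, in nanograms per microgram of soluble protein. Add them up for the pathway and for each operon, since one weak operon can hide in a healthy total. Include a native enzyme for comparison, remembering that it may change too.
6. Divide each late value by its early value. A ratio clearly below one calls for a test for plasmid loss or deletions, but does not disqualify a strain, which may still produce well.
7. Measure titers when product stops accumulating.

Keep the version with the higher final titer, and use the proteomics to help explain its lead.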